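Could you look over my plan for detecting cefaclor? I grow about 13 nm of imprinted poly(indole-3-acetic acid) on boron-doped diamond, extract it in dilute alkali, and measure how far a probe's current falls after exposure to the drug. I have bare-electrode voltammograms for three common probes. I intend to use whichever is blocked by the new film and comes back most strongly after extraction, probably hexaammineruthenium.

Picking the strongest recovery is natural, but it favours the probe least affected by your film. Hexaammineruthenium and ferrocenedimethanol can go from fully blocked to nearly unhindered on extraction, leaving bound cefaclor little influence over their currents.

Begin with ferricyanide and look for partial recovery, which shows that the emptied film remains a barrier. Measure its peak before (I₀) and after (I) rebinding. Because the ranking has not been widely tested, do likewise for the other probes, and select by (I₀ − I)/I₀ and its excess over a non-imprinted film's value.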